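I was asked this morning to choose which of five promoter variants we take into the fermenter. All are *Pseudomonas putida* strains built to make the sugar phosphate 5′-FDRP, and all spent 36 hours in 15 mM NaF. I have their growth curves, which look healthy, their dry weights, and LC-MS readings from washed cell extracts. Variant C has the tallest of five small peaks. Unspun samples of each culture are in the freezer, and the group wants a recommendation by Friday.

I can't choose C yet, because these peaks rank only what the cells retained. I would expect a phosphate to stay inside, yet in fluoride-fed *P. putida* this one is probably mostly outside. Healthy curves don't exclude fluoride-damaged membranes, although whether the product leaks or is exported remains unsettled.

I'll extract the frozen samples whole, medium included, and measure recovery with spiked duplicates. Then I'll rank by concentration × extract volume ÷ recovery ÷ dry weight sampled. Thawing can rupture cells, so checking the product's location will take fresh supernatants and pellets.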